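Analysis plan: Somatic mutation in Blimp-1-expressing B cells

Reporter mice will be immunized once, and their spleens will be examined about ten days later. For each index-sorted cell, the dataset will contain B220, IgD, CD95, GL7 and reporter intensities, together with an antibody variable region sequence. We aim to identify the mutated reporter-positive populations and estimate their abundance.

Sorting and analysis will cover B220-positive, IgD-low, CD95-positive cells regardless of GL7, since its apparent decline with increasing Blimp-1 makes conventional gating undercount mutated cells. GL7-positive cells will qualify with any detectable reporter. Cells with little or no GL7 will qualify only when reporter-bright, because their dim counterparts are predominantly germline and would inflate the count. As supporting evidence is sparse, we will sequence samples of all four groups to verify these assignments. We will also measure what share of qualifying cells a strict GL7 gate would lose.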